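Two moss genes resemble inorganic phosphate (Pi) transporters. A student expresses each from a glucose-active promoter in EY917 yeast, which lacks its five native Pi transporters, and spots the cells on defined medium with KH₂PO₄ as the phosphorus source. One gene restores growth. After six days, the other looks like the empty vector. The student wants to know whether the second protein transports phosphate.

The telling detail is that Pi was the only phosphorus available, so the second protein had to support the whole cell.

In a simplified model, let u be uptake through the candidate and T the supply needed for visible growth. A spot appears when u > T. Both u = 0 and 0 < u < T therefore give blanks.

Now provide an independent supply, b, sufficient for basal growth. The control receives b and the candidate b + u. While phosphorus remains limiting, the candidate grows faster by some amount Δμ, and the ratio of cell numbers rises as exp(Δμt). Small uptake can thus become visible. In practice, 1 mM glycerol-3-phosphate (G3P) provides b, and the procedure follows.

1. To vary b and u separately, pour 0, 0.1, 1 and 10 mM KH₂PO₄, each with and without G3P, added filter-sterilized once cool. Equalize potassium with KCl. Use phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8, with no galactose.
2. To equalize starting conditions, grow selective cultures on 1 mM G3P to OD₆₀₀ 1, wash, and remove all phosphorus for four hours. Dilute tenfold serially from OD₆₀₀ 0.5 and apply 5 µL spots.
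3. To show what b alone achieves, put the empty-vector mutant on every plate. Add a known-transporter mutant and empty-vector wild type, and score where the controls differ most. At 28°C, allow about three days with G3P and up to six without.
4. Since u vanishes without Pi, a transport advantage should vanish too. A Pi-dependent lead on G3P suggests weak activity, whereas an unchanged lead on G3P alone does not.
5. To confirm the extra supply, grow at least three biological replicates in liquid with 1 mM of each source. Both growth over about 28 hours and phosphorus per dry mass of washed cells at OD₆₀₀ 1 should surpass the vector control.

Experience covers few proteins, and the best G3P dose is unknown. Radiolabeled Pi uptake checks u directly, although it cannot establish the protein's role in moss.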